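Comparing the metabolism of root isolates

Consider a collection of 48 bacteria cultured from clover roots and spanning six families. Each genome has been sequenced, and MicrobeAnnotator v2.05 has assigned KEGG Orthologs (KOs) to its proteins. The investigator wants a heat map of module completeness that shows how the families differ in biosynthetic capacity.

Plotting these assignments directly exaggerates capacity. Where a KOfam profile lacks a bit score threshold, the program counts every match, regardless of quality. Before calculating completeness, identify such KOs in the release's metadata and discard them. Readmit a hit only if it scores at least as well as the profile's weakest training sequence. If rescoring is impossible, treat dependent modules as unassessed.

Existing thresholds, conversely, can exclude true homologs. Annotate a leftover protein only when all its hits with e-values at most 1e-5 and scores of at least half the threshold indicate one KO.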